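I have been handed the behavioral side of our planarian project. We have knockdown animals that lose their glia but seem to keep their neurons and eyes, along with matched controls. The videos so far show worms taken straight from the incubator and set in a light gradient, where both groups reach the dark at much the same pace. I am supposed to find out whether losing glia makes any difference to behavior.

What have these worms actually been asked to do? They have crawled for a few minutes after hours of quiet. If glia clear transmitters and waste, a rested nervous system might manage without them. That explanation is untested, but it warns me against calling these animals normal. I need to see them after prolonged activity, and I cannot count on tapping the dish to supply it.

I'll film a five-minute baseline from the arena's center, shake both groups at 50 to 100 rpm for 20 minutes with an LED lamp 25 to 30 centimeters above them, and film again at once. I don't know how quickly they recover, so there will be no dark acclimation. Spare controls go first, to show that they tolerate the treatment and that the water stays cool.

The number I want is the knockdowns' change in position minus the controls' change, with nonarrivers included. If darker scores higher, a negative value means stimulation uncovered a deficit. The evidence for this approach is slim, so I'll also run unshaken worms twice to see what repetition alone does.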